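A hasty reader, seeing one malaria species stained four times as often as another in tissue, would call it 80% of the infection. But a species probe can overlook parasites, possibly because it cannot reach folded RNA. Staining the adjacent section with a genus-wide probe exposes the shortfall.

The same reader would call a gene cluster absent because a deeply sequenced, GC-rich genome lacks it. Assemblies built first from short reads can drop such regions, perhaps through biased libraries or merged repeats. An independent long-read assembly can reveal them.

Both methods recover some sequences better than others, and it takes an outside reference to see this.

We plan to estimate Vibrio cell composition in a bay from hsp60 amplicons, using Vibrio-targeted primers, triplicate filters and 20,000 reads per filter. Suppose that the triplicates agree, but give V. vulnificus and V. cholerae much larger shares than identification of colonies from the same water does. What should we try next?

Match the parts first.

| Part | Tissue | Genome | Bay |
|---|---|---|---|
| Mixture | Parasites | Regions | Vibrio species |
| Selective step | Probe binding | Library or assembly | Extraction and PCR |
| False comfort | Passed controls | Deep coverage | Agreeing filters |
| Outside reference | Genus probe | Long reads | Counted cells |

More reads or filters would repeat any exaggeration. Colonies cannot arbitrate, because culture has preferences too, and a genus-wide total would not reveal how reads were misallocated among species.

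What the table cannot supply is the direction. On the limited evidence available, this assay overrepresents V. vulnificus and V. cholerae, so that a quarter of reads may mean a tenth of cells. Each has hsp60 on both chromosomes, which may add to differences in primer affinity. Treat their shares as probably high, and calibrate:

- Put even and uneven mixtures of counted cells through the whole workflow, summing both gene copies within species.
- Calculate efficiencies from the even mixture as read share divided by cell share.
- Divide read shares by these efficiencies and rescale to 100%.
- Accept the corrected bay values only if the calculation also recovers the uneven mixtures.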